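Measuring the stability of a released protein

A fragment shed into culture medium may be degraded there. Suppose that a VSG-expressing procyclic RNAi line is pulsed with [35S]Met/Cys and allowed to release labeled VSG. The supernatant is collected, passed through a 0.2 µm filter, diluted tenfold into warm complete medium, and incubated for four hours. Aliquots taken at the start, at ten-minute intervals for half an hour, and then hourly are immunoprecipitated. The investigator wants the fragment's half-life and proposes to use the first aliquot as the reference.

The proposed reference is sound. Dilution is a doubtful way to end labeling when living cells remain, because some lines of this kind incorporate label for up to 30 minutes longer and so obscure early protein loss. Such chases call for cycloheximide unless a pilot shows a constant total. Here, filtration removed the cells before the clock started. Nothing in the tube is synthesizing protein, so leftover radioactive amino acids cannot add to the band, and no inhibitor is required.

The ordinary calculation therefore applies. Subtract background from each fragment band, correct for any difference in aliquot volume, and divide by the initial value to obtain F(t). Retain the early samples. If the signal declines, fit F(t) = exp(−kt) to three independent preparations, check the fit, and report the half-life, ln(2)/k, with a confidence interval.

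A half-life well beyond four hours is an uncertain extrapolation. When little or no decline is detectable, it is more informative to state the fraction remaining at the end of the incubation.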